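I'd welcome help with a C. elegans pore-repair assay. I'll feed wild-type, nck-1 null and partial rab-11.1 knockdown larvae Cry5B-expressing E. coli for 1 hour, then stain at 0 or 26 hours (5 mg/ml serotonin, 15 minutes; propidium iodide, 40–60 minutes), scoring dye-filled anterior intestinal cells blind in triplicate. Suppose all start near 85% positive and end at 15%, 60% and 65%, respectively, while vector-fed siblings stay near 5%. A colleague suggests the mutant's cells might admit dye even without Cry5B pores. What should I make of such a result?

I first think about what the dye has to do. Propidium is a small, charged molecule that intact apical membranes largely exclude. Serotonin drives pumping so that it reaches the gut lumen, and 40–60 minutes is ample for it to enter a permeable cell. That is also short beside a 26-hour recovery, so each stain is effectively a snapshot.

Could the mutant simply be leaky? The gap I need to explain is 60% against 15%, or 45 percentage points. Toxin-independent uptake would have to affect roughly half the mutants to produce that. Yet their vector-fed siblings, given the same serotonin and dye, stay near 5%. Taking those as matched for genotype and time point, baseline leakiness is about tenfold too small, and it is no greater than in wild type.

I also wonder whether the 85% starting value hides unequal damage, since a yes-or-no score saturates and a cell with many pores looks like one with a few. Mutants could in principle start with a heavier load. Still, the matching initial values argue against a gross difference in feeding or susceptibility, and nothing here points to one. This limits how precisely I can name the defective step, but the difference in recovery remains.

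Subtracting background, I get a fall from 80 to 10 points in wild type, so nearly 90% of the initial signal resolves. The mutant falls from 80 to 55, about 30% recovery, and the knockdown from 80 to 60, about 25%.

I would read this as evidence that nck-1 is needed for efficient restoration of intestinal membrane integrity after Cry5B, with a defect comparable in size to partial rab-11.1 knockdown. Your vector controls answer your colleague's objection. The similar percentages do not by themselves place the two genes in one pathway.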